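An implant designer would naturally assume that a thicker water-attracting coating prevents more scarring. Yet thick polymer layers can scar worse than bare implants, probably because they grow rough, while very thin ones protect.

Microbiologists likewise expect more ultraviolet light to yield more mutants. Some environmental bacteria instead respond strongly to a low dose and barely to a high one, probably because too few survive. In both cases, the wanted outcome peaks at a modest input.

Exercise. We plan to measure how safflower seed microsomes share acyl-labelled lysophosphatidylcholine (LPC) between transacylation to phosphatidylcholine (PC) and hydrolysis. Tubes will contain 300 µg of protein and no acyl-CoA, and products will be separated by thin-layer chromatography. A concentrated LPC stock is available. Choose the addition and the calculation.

Solution. The LPC addition, like thickness or irradiation, is an input that can overshoot, and PC is the outcome at risk. A large excess appears to favour free fatty acid, making the membranes look chiefly hydrolytic. Its threshold and cause are unknown.

Unlike an implant, these membranes offer a benchmark in their own LPC. Isolate it on a plate and quantify its fatty acids by gas chromatography with an internal standard. At about 14 nmol/mg, the pool, E, is 4.2 nmol per tube, so make the addition, A, 3.3–4.2 nmol. Count diacylglycerol, which probably comes from new PC, as transacylation product. Before converting counts to nanomoles, multiply the stock specific activity by A/(A + E).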